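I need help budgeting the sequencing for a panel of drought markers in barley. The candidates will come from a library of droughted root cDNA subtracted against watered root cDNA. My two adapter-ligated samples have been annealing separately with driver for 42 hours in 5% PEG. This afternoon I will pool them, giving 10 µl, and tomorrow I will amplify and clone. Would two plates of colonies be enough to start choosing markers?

Your 42 hours at 5% PEG could leave you with nothing to clone. Annealing has almost ceased, and pooling alone may yield too few hybrids with both adapters to amplify. When you pool today, avoid denaturing and add 2.5 µl of 55% PEG. Reaching 15% effectively concentrates the remaining strands and gets them pairing again. Give them 24 hours at 68 °C before fill-in and PCR. The safe timing for barley is uncertain, so verify product and enrichment of a known drought transcript. Then sequence one plate, and let its redundancy decide the second.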